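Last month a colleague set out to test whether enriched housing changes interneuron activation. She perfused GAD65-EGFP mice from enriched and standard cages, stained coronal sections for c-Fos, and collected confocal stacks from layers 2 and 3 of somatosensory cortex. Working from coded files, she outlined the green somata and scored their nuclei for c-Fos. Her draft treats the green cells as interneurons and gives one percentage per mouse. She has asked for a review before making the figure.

Her reading of the green cells is appropriate. The concern with this line arises in the basolateral amygdala, where roughly a third of fluorescent cells appear, on limited evidence, to be principal neurons. A c-Fos percentage from that nucleus would mix cell classes unless each cell were identified independently. Her stacks all come from somatosensory cortex, where the line is known to label interneurons selectively. The amygdala estimate does not apply, and she has no reason to reduce her counts or collect extra cells on its account.

She can finish the analysis in the ordinary way.

1. She should confirm that the fields cover matching cortical depths and comparable section levels in both groups, and that imaging settings were held constant.

2. She should keep selecting somata in the green channel before viewing c-Fos, so that bright nuclei do not influence which cells enter the sample. Each soma should be counted once per stack.

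3. She should apply one background-based rule for c-Fos positivity to all coded files, checking through the optical sections that each positive nucleus lies inside the green cell.

4. For each mouse, she should divide the number of green cells containing c-Fos by the total number of green cells examined and multiply by 100.

5. She should compare housing conditions using those animal-level values, accounting for shared cages, and plot every mouse alongside the estimated difference and its confidence interval.

6. In the legend, she should call the population EGFP-labeled interneurons. In cortex the line marks mainly cells derived from the caudal ganglionic eminence, so her conclusion concerns that population and should not be extended to all inhibitory cells.

None of this requires new tissue or further staining. She can make the figure from the images she already has.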